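Dear Tomas,

Can bacteria seem to produce an acid that they are actually consuming? They can when digested food is fermented with stool and compared with a water control. The digest may bring its own acid, which survives dialysis for reasons nobody knows, and the final excess is all booked as production. Whenever two sources feed one reading, and the control lacks one of them, the other gets too much credit. Keep that in mind for your vesicle project.

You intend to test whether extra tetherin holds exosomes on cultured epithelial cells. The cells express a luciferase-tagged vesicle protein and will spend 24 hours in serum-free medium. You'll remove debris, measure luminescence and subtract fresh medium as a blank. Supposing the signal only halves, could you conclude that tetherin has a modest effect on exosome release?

Not yet. Reporter that has been clipped off or has leaked from cells would be your carried-over acid, and fresh medium contains none. Tetherin has no obvious way to retain it, so I suspect it could conceal a much steeper fall in vesicles. Unlike the acid, it would build up during the incubation, so a time-zero sample cannot remove it.

The warning comes from HIV-1 particles, where most p24 left after tethering may be non-pelletable, and 5–8-fold in medium can stand for some 20–40-fold in pellets. Evidence across labs is mixed, and exosomes need their own test. Save some medium, ultracentrifuge equal volumes at about 100,000 g, and measure pellet and supernatant, making sure they total the input. Compare the pelletable shares. If tetherin lowers that share, use the pellet ratio, corrected for cellular reporter. Until you know, treat your twofold change as a probable lower limit.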